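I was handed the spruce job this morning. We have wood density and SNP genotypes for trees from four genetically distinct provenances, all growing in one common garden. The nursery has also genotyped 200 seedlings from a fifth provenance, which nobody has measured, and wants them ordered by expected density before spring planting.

My instinct is to correct for provenance, but that could spoil the order even among these seedlings. A fixed provenance factor usually loses accuracy in an unseen population, and fixed principal components occasionally lose a great deal. Random folds would conceal this, since every provenance stays in training.

I'll rank on genomic BLUP with only an intercept fixed and one relationship matrix spanning trees and seedlings. Reports are mixed, so I'll check by withholding each provenance whole and correlating predictions with density inside it. Only consistent gains will justify structure terms.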